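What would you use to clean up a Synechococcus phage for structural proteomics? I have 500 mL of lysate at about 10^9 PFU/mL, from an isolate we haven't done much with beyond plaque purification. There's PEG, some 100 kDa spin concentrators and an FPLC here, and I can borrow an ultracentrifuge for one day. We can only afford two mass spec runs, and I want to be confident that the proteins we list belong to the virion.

I'd use PEG followed by two CsCl gradients, which separate virions from the membrane vesicles and phycobiliproteins that spin concentrators retain. You have about 5 x 10^11 PFU, probably tens of micrograms of protein before losses, so keep handling minimal.

Before booking the centrifuge, check that an aliquot keeps its titer after a few hours in CsCl. If it doesn't, use iodixanol or sucrose. Also sequence this stock if you haven't, since you need its predicted proteins for the search and evidence that it's a single phage. Plaque purification can leave a second phage that may band with yours in CsCl, so assemble de novo and inspect every well covered contig. If there are two genomes, separate the phages, on different hosts if possible, and verify the new stock before the prep.

Treat the lysate with DNase and RNase at 1 µg/mL each for an hour, bring NaCl to about 1 M, allowing for any seawater salt, and clear at 10,000 g for 20 minutes. Add 10% PEG 8000, leave overnight at 4 °C, pellet, and resuspend gently in 2 mL of SM buffer, keeping at least 10 mM magnesium throughout.

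Layer onto CsCl steps of 1.3, 1.4, 1.5 and 1.7 g/mL and spin in a swinging bucket rotor at about 100,000 g for two to three hours. Tailed phages usually band around 1.45 to 1.5 g/mL. Reband at 1.5 g/mL overnight at about 150,000 g if your loan allows, or repeat the step gradient. Check the rotor's limits for dense solutions. The band may be invisible, so collect and titer fractions, then dialyze stepwise. If the centrifuge falls through, anion exchange on the FPLC, ideally a monolith, is the best substitute.

Check by TEM for intact particles with one capsid size and tail length, allowing for contracted sheaths, and run a silver-stained gel before paying for mass spec. I'd spend one run on the peak and the other on an equal volume of pooled flanking fractions, since true virion proteins should be enriched along with the major capsid protein. Search against phage, host and common contaminant sequences at 1% FDR, requiring two unique peptides. List small proteins with only one peptide as tentative, and treat host proteins as carryover unless you have independent evidence.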